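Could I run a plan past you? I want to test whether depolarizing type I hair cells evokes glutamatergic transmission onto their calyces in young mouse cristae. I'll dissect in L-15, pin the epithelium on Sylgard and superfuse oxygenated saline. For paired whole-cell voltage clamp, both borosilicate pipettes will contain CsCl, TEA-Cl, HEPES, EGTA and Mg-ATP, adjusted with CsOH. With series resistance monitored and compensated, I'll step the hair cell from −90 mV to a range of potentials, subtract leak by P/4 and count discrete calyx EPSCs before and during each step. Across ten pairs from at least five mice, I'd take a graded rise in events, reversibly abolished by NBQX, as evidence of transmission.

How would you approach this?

For us to count an EPSC, glutamate must pass from the hair cell's cytoplasm into a vesicle, cross the cleft and open calyx receptors. Once we break in, that cytoplasm is connected to a huge pipette reservoir containing no glutamate. A small cell will probably lose much of its free glutamate within minutes, as a rough estimate. Loaded vesicles can still fuse, but recycled ones will have little to refill with, even with ATP available.

Early steps could therefore work while later events shrink below detection. We need a whole voltage series, NBQX application and washout, so depletion could flatten the voltage relationship, resemble drug block and prevent recovery. Requiring reversibility protects us from a false positive, but leaves us at risk of rejecting a working synapse.

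Once released, glutamate enters an enclosed cleft, where it may linger, desensitize receptors and produce a slow current. Counting events could underestimate release, but we only need a graded increase to demonstrate transmission. Potassium accumulation and electrical coupling also carry signals here. Caesium and TEA will alter those routes, and neither route should directly produce discrete events that NBQX reversibly abolishes.

On the electrical side, type I cells have a large conductance that is active near −90 mV and passes some caesium, so P/4 may distort the hair cell current. Our result comes from calyx events, however, which a subtraction error is unlikely to imitate. EGTA is also a modest concern, since it binds calcium slowly and should largely spare release close to calcium channels.

I would make one change: add glutamate to the hair cell pipette, roughly 10 mM as the caesium salt, replacing an equal amount of CsCl. I am fairly confident that depletion is a real risk over a protocol this long, though less sure how quickly it would appear.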